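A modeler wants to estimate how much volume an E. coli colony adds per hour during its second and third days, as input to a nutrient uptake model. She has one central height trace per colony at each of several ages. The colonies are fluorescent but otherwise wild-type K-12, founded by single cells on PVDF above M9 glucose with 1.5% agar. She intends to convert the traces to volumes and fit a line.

The rate inherits any errors in the volumes, so start with their definition:

V = ∫∫ h(r, θ) r dr dθ.

A trace supplies height h along just one line. If height is independent of direction θ, the expression reduces to

V = 2π ∫ h(r) r dr.

To see the cost of that assumption, consider a half-ellipsoid with horizontal semiaxes a and b. Revolving the section along a gives a/b times the true volume. Elongation thus passes directly into the estimate.

Her colonies are unlikely to satisfy the assumption. The membrane is a surface on which flagellated bacteria can move despite the 1.5% agar below, making colonies asymmetric and unlike one another. She needs to establish symmetry biologically and then integrate.

1. Delete *fliC* in the marked strain. This alone yields reproducible, axially symmetric colonies, so preserve the adhesin and matrix genes, including phase-variable *flu* and *fimA*.
2. After five hours in LB, dilute approximately 1:5,000 into M9 plus 0.5% glucose. Keep the culture below OD600 0.6 by back-dilution during 16–22 hours of shaking at 37°C.
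3. Collect cells on sterile 0.45 µm PVDF, checking microscopically for widely spaced single founders. Transfer it promptly, cell side up, to plates of fixed volume at 37°C.
4. Compare outlines and differently oriented traces for both strains at 24 hours. The evidence for this fix is qualitative and narrow, so also confirm ΔfliC symmetry at the oldest age used.
5. Take h from the outer surface. Counting bright voxels misses the anoxic interior, where oxygen-dependent fluorescent proteins stay dark.
6. Integrate each trace and fit V = V₀ + kt using accurately recorded ages. Use only the linear phase, which begins at around 24–32 hours.

The slope k is the required rate. It applies to colonies lacking flagella, and the model should state that condition.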